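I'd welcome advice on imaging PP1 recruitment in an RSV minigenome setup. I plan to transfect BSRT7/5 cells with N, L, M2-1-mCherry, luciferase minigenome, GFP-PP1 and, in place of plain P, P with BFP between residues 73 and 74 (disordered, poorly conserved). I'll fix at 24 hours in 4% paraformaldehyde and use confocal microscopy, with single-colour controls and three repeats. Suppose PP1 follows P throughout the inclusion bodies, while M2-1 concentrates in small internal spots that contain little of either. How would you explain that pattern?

I'll start with P, since it has to organise everything else. Could the inserted BFP disable it? It sits in a flexible, poorly conserved stretch, outside the PP1 motif around residues 81–87, the M2-1 site just beyond, and the oligomerisation and C-terminal regions. Some activity might be lost, but it would take near-complete failure to change my reading. Inclusions that recruit PP1 and sort M2-1 into internal spots argue against that, and luciferase compared with plain P would confirm it.

Next I follow M2-1. It binds P, which brings it close to P-bound PP1 for dephosphorylation. It can then pass onto newly made viral mRNA. Because RNA and P compete for overlapping surfaces on M2-1, that transfer leaves P behind, and PP1 stays with P.

Could fixation or imaging create the separation? Paraformaldehyde can perturb condensates, but I wouldn't expect it to generate this selective arrangement, and bleed-through would make the channels look more alike.

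I would therefore read the spots as inclusion body-associated granules, or IBAGs, where M2-1 accumulates with newly transcribed viral mRNA. P recruits PP1 to the surrounding N, P and L phase, where RNA synthesis and M2-1 dephosphorylation are thought to occur. M2-1 meets PP1 there transiently, so the two need not accumulate together. The images support that cycle without measuring phosphorylation or RNA directly. To confirm the identity of the spots, I would look for poly(A) or luciferase RNA in them by FISH, and for their loss when L is omitted.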